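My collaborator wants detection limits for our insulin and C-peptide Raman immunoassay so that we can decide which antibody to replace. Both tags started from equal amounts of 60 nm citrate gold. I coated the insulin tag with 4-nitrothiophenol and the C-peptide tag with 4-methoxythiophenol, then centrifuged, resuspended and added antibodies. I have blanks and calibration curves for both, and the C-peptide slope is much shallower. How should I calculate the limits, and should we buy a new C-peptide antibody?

A quick calculation would blame the antibody for what may be lost gold. Citrate particles depend on negative charge, and how much survives thiophenol coating tracks the substituent's Hammett σp. Nitro (0.78) preserves it well. Methoxy (−0.27), though polar, is a donor and can cost you most of the colloid at the spin, before antibody is ever added.

Rebuild the C-peptide tag first. Consider only strongly positive σp values, then look for a band distinct from nitro's at 1336 cm⁻¹. Cyano (0.66), at 2225 cm⁻¹, meets both requirements.

Take nitro-coated, cyano-coated, methoxy-coated and uncoated gold through identical centrifugation and resuspension, and read absorbance near 539 nm. A low methoxy reading, violet tint or black deposit would confirm the problem in your hands. Particle sizing alone can miss it, because aggregates settle out.

Conjugate the nitro and cyano batches once they match the control, and repeat both calibrations. Estimate each detection limit as three times the blank's standard deviation divided by the low-concentration slope. Consider another antibody only if C-peptide still misses the sensitivity you need.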